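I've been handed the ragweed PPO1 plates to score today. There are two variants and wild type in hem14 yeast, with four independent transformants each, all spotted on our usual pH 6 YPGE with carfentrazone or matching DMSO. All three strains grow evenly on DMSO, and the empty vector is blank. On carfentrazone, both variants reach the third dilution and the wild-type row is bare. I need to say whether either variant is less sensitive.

Could this growth just mean that the herbicide isn't working in yeast? That happens when the pH doesn't suit the compound or the dose is too low, as plates can require hundreds of times the enzyme IC50. But then wild type would grow too. Mine is suppressed on these very plates and healthy on solvent, so the conditions already discriminate and need no retuning. I'll score each transformant against its DMSO control as usual and report both variants as less sensitive to carfentrazone in yeast.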